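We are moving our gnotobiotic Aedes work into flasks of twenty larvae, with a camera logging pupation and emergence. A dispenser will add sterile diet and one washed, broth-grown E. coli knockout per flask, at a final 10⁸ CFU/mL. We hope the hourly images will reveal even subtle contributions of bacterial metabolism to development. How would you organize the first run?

Reprogram the dispenser to deliver about 10³ CFU/mL for every strain, with matching 10⁸ flasks as rescue comparisons. Heavy dosing can erase even large developmental differences, probably by feeding larvae ready-made nutrients, and then your camera has nothing to detect. Support for the low dose comes from individual wells, so first confirm that wild type works reliably in your flasks. Plate water over time and washed larvae to distinguish weak growth or colonization from weak metabolic support. Replicate the flasks, and include flask and experiment as random effects in a binomial model of adulthood.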